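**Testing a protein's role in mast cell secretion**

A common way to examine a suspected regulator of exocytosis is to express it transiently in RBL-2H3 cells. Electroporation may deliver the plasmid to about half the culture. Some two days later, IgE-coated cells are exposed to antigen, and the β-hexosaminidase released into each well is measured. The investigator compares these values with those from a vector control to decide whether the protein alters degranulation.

Because untransfected cells also degranulate, this comparison shows only about half the true change. Brief antibiotic selection can expose an otherwise marginal effect without the wait for a stable line. Use plasmids conferring mammalian neomycin resistance, and treat test and control cultures with 0.6 mg/ml G418 during hours 24–48 after electroporation. Then wash, and assay matched numbers of living cells. Transfectants can approach 90% of survivors, but prepare twice the usual cells to cover losses. As validation is narrow, confirm enrichment locally with an EGFP reporter.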